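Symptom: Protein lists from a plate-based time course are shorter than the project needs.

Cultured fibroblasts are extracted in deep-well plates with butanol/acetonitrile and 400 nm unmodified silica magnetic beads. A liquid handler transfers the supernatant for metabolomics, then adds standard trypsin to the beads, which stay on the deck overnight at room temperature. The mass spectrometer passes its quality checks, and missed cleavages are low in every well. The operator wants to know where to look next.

Likely cause: Suspect the digestion protocol despite its good cleavage score. That score covers only peptides that reached the liquid. With solvent-aggregated protein on silica, a room-temperature overnight digest can score best while missing a fifth to a quarter of the proteins that a hot, rapid digest would identify.

Remedy: Change to heat-stable rapid trypsin, since the ordinary enzyme may not tolerate the heat.

1. Per 100 µg of protein, suspend the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
2. Dispense the enzyme at 1:10 enzyme:protein, seal the plate, and shake at 60 °C and 1,000 rpm for 40 minutes. For economy across many wells, 1:25 for 60 minutes sacrifices little depth.
3. Collect each supernatant on the magnet, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Verification: Support for this fix is narrow, so test it on your platform with about four equally loaded wells per protocol. Decide by protein and peptide counts, sequence coverage and reproducibility, even if missed cleavages rise.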